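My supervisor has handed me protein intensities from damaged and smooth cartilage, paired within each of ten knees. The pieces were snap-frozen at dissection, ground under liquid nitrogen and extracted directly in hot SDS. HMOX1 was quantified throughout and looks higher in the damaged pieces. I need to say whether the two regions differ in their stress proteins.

HMOX1 would worry me if living chondrocytes had spent hours in collagenase, because isolation itself induces it. That is when lightly fixing the cartilage beforehand helps. These pieces went from frozen tissue to denaturant, so their cells had no such opportunity to respond, and fixation would add nothing.

I will proceed with the ordinary analysis by normalizing the log2 intensities, testing paired differences within knees and applying the Benjamini-Hochberg correction. If HMOX1 holds up, I will report that it is more abundant in the damaged tissue.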